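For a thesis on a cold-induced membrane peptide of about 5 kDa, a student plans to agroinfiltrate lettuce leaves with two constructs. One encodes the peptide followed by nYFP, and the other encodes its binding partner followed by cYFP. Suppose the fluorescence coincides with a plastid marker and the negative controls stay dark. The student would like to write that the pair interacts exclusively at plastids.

Question 1. Would these images justify the word "exclusively"?

No. A fluorescent pairing can leave out a whole compartment. In Nicotiana benthamiana, C-terminally tagged P3a, a similarly tiny membrane protein, gives signal with P17 at plastids and mitochondria when it bears cYFP, but only at plastids when it bears nYFP. The nYFP probably hinders the tail that P3a requires for mitochondrial targeting. The lettuce peptide may also be sensitive to its tag.

Question 2. Could the student simply put the lighter fragment, cYFP, on the peptide?

That would not be enough. Mass is a poor predictor, since P3a reaches mitochondria with an entire fluorescent protein on its tail. Position also counts, as P3a homodimers shift from mitochondria to the endoplasmic reticulum when N-terminal tags are replaced by C-terminal ones.

Question 3. What should the student do?

The student should image both pairings together, tagging each end of the peptide in turn, and examine the peptide alone with intact YFP at each end. Every candidate organelle needs a marker, and cells must be chosen irrespective of overlap. The thesis should show all arrangements, treat sites confined to one as unconfirmed, and drop "exclusively" for now.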